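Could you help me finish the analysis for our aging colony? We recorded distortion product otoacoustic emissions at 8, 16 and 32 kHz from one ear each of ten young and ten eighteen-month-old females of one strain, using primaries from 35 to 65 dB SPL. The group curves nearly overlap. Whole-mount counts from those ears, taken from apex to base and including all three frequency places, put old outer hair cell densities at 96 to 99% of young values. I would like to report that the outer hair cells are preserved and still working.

That reading is reasonable. Steady emissions mislead when they stand in for cell counts, since old mice can maintain them despite extensive loss, particularly toward the apex. You counted cells in the recorded ears at every relevant place, and nearly all are present. You can proceed with an ordinary group comparison.

1. Check the calibration and noise floor for each recording. Apply your usual acceptance criterion equally to both ages, and report how you handled responses below it.
2. Plot amplitude against stimulus level at each frequency, showing individual animals along with the group means. Include the noise floor so that readers can judge the responses to the quietest tones.
3. Fit a mixed model with age, frequency, level and their interactions as fixed effects and mouse as a random effect. Your sample size is ten animals per group, however many recordings each contributed.
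4. Report the difference between old and young amplitudes in decibels, with confidence intervals. Use those intervals to say how large a decline remains plausible, because a nonsignificant test alone does not establish similarity.
5. Present your existing counts beside the amplitudes. Give each location's distance from the apex and its percent survival, calculated as 100 × old density / mean young density at that location. Show the variation among animals here too.

Provided the intervals exclude a decline you would consider meaningful, you can write: "At eighteen months, outer hair cell numbers were preserved at all sampled locations, and emission amplitudes were similar to those of young mice at the frequencies and levels tested."

Keep the conclusion to females of this strain at this age. The counts support survival and the recordings support function, so you need no further experiment to make this claim.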